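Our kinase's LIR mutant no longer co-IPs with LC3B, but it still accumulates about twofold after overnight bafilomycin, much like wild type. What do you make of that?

Most likely, the kinase reaches lysosomes without needing that LIR. Bafilomycin blocks lysosomal degradation generally, so accumulation could reflect endosomal traffic, bulk autophagy or delivery through a receptor such as p62. The LIR might instead position the kinase to regulate autophagy.

The mutant could also retain enough binding in cells, since co-IP misses weak interactions and a double-alanine mutant can lose LC3B yet keep other LC3s or GABARAPs. Co-IP it against all six paralogs before calling it binding-deficient. Alternatively, overnight bafilomycin may raise both proteins indirectly through increased expression, especially if they are driven by a CMV promoter.

I'd first repeat with 100 nM bafilomycin for 4 to 6 h alongside the overnight treatment, measuring kinase mRNA and blotting for p62 and LC3-II. A matching mRNA rise points to synthesis. A long-lived protein may barely change in six hours, so confirm turnover with a doxycycline shut-off or HaloTag pulse-chase. Long cycloheximide chases are awkward because the drug itself suppresses autophagy.

The most informative experiment is then to compare both versions in FIP200 or ATG7 knockout cells. If accumulation persists, canonical autophagy isn't required, and I'd test the endosomal route with dominant-negative VPS4. If it disappears, knock down p62 and, if any paralog still binds, try a short deletion of the LIR core and C-terminal flank, provided they lie outside folded domains. Recheck its binding and kinase activity.

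Include starvation or your kinase's activating stimulus too, because basal turnover can hide a conditional LIR requirement. If the two still behave alike, look at localisation and substrate phosphorylation for the LIR's function.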